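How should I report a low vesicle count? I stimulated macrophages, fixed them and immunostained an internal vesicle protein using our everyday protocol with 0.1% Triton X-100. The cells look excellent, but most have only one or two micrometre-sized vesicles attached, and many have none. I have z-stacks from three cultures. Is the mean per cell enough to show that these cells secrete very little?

First rule out having washed the vesicles away. Fixation holds the cells down but leaves large vesicles vulnerable, and 0.004% Triton combined with 0.01% SDS is already enough to detach them. Good-looking cells therefore tell you little, and no statistic will recover what was lost.

Prepare new coverslips and count vesicles under transmitted light straight after fixing. Permeabilize for 8 minutes at room temperature in PBS containing 0.0015% SDS and 0.0006% Triton, which is about 170 times less Triton than you used. Rinse just once, adding PBS slowly at the side of the well. Omit detergent from the block, antibodies and remaining washes.

Afterwards, count under transmitted light again. The count per cell after staining divided by the count before is your retention, and it may be only about one half. Report it with the stained mean, labeled as a lower bound, and the proportion of cells carrying vesicles.

These conditions rest on sparse evidence, so use no-detergent and isotype controls to make sure your antibody gets inside.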